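Users of automated pollen counters tend to assume that each stained, rounded object is a viable grain. Some varieties also carry small stained blobs, probably expelled cytoplasm, which the software accepts. Viability comes out too high on slide after slide.

Any count based on a loose shape description collects mimics, and replication cannot remove them.

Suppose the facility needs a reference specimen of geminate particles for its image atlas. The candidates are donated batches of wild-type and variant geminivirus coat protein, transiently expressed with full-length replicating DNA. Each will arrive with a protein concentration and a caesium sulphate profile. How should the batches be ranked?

Ranking by paired shapes would admit doubles, two adjacent isometric shells, just as the pollen counter admits blobs. A variant unable to form the geminate interface can yield abundant doubles and band normally, so a batch without geminates could come first. Blobs can usually be excluded by size, but doubles require inspection of the junction.

1. Prepare all negative-stain grids identically.
2. Set criteria on wild-type images, then conceal batch identities.
3. Record singles, ambiguous particles and doubles with two rounded outlines separately.
4. Accept as geminate only pairs with a straight dividing line across the full width.
5. Rank batches by geminates divided by the sum of geminates, doubles and singles.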